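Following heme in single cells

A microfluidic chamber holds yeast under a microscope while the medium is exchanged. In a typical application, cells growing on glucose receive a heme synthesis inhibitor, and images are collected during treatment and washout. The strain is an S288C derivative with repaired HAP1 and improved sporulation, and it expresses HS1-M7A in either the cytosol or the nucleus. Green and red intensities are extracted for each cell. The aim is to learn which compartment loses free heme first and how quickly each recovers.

A time course can show a decline only if the sensor begins with heme to lose. Repairing HAP1 lowers free heme in the cytosol, nucleus and mitochondria, so the usual 20-50% M7A baseline of S288C no longer applies. M7A may begin almost empty, and its flat trace would wrongly suggest that a compartment is protected. Set up the experiment as follows.

1. Verify the HAP1 allele in every imaging strain.

2. With functional Hap1, plan on the high-affinity HS1 for depletion, and reserve M7A for substantial rises above baseline. Cytosolic HS1 is roughly 70% occupied in W303, which also has functional Hap1. Only with defective Hap1 is HS1 saturated and M7A the routine choice for both directions.

3. Calibrate each sensor in each strain and compartment with identical optics. Image heme-depleted cells to obtain R_empty, and permeabilized cells saturated with hemin to obtain R_full. Subtract background, calculate R as eGFP divided by mKATE2, and use occupancy = (R − R_empty)/(R_full − R_empty).

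4. Image both sensors in untreated cells within the chamber. Choose the one whose room to fall stands furthest above replicate noise. The 70% figure is a guide from few cultures, and HS1's advantage is an inference from it, so each compartment needs its own check.

5. Regard nearly empty M7A with well-loaded HS1 as normal. Assay total heme in parallel cultures before calling any cells deficient, because Hap1-functional yeast have more total heme despite having less that is free.

6. Investigate an unexpectedly high baseline by considering peroxide and measuring catalase activity. Peroxide stress or loss of cytosolic catalase can add tens of percentage points to M7A occupancy.

7. Compare recovery rates only between strains of matching HAP1 genotype, since loss of Hap1 delays delivery of new heme to both compartments.

Plot occupancy against time. Converting the traces to concentrations adds assumptions about sensor affinity and the oxidation state of heme.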